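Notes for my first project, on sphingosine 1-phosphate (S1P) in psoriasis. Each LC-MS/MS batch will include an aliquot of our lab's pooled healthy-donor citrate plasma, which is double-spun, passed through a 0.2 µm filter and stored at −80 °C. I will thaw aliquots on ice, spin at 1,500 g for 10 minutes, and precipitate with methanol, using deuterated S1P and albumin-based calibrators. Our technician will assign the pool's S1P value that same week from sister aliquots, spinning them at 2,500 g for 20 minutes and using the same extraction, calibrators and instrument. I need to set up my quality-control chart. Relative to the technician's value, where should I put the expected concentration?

The two measurements differ in the spin after thawing, so an offset requires some S1P-bearing material that remains suspended at 1,500 g for 10 minutes but is removed at 2,500 g for 20 minutes. The second spin provides roughly three times the sedimentation.

In ordinary plasma, that could matter. Platelets and red cells contain S1P, and any left in the supernatant would contribute it to a methanol extract. This pool, however, was double-spun and passed through a 0.2 µm filter before freezing, which removes cells, platelets and large fragments. Any S1P released during collection or filtration is already shared by all the sister aliquots, as are any loss on the filter and the dilution by citrate.

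The remaining S1P is carried mainly by apolipoprotein M on HDL and by albumin. Neither carrier sediments appreciably under either condition, and nor do vesicles small enough to pass the filter. Thawing on ice may produce some cryoprecipitate, but this consists largely of fibrinogen and associated proteins, leaving nearly all the albumin and HDL in solution. Both operators therefore sample essentially the same concentration.

From there, the methanol extraction is identical, and deuterated S1P corrects for recovery and ion suppression. Any mismatch between albumin calibrators and plasma affects both results alike, since the calibrators and instrument are shared. Measurement in the same week leaves negligible opportunity for different degradation at −80 °C. Residual platelets may matter for unfiltered patient samples, but they have no bearing on the target for this pool.

The risk of a systematic offset from the different spins is negligible. The expected concentration should sit at the technician's value, with the usual control limits based on between-batch imprecision.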